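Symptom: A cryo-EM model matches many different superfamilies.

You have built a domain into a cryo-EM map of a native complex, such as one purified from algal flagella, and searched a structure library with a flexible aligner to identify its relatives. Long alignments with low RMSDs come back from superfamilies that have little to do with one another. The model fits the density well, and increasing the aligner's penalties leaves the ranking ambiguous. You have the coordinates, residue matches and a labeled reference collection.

**Likely cause.** Check whether the listed RMSD was measured after each fragment received its own transformation. Helices, hairpins and other short pieces recur in unrelated proteins, so a piecewise fit makes wrong hits look close as well as right ones. This holds for cryo-EM models just as for crystal structures, and stricter bend penalties do not eliminate it.

**Fix.** Let the flexible search decide which residues correspond, then make all of them fit at once.

1. Export the N matches for each hit. If the program finishes by adding residues within a rigid distance cutoff, use the earlier list where possible.
2. Read their Cα positions from your model as built and from the untouched library entry. Avoid the aligner's superposed output, which may already be bent.
3. Subtract each set's centroid to get column vectors aᵢ and bᵢ.
4. Take the singular value decomposition Σ bᵢaᵢᵀ = USVᵀ, and construct the single rotation R = V diag(1, 1, det(VUᵀ)) Uᵀ.
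5. Evaluate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Switch off any automatic pruning in your viewer, as badly fitting matches help expose false hits.
6. Rank by s = RMSD − mN, lowest first. Set m and the acceptance limit on identically processed reference pairs, removing as many negatives as possible at the sensitivity you need.

**Confirm the repair.** Expect most RMSDs to rise for the same residues. There is no established figure for the improvement on cryo-EM models, so test both scores on superfamilies left out of calibration. Compare the fraction of negatives rejected at the same sensitivity, and tally hard decoys apart from easy random pairs.

**If doubts remain.** A real relative captured in another hinge state may now rank poorly. Inspect it and consider scoring its domains individually. Hits sharing a fold need independent evidence of ancestry. The bent overlay is still useful for viewing local similarity once a relationship is known.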